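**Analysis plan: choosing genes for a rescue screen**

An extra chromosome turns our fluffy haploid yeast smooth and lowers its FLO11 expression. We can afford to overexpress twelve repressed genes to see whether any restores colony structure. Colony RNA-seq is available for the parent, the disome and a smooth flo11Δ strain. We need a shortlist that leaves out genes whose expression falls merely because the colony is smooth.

We will not discard genes for overlapping with flo11Δ. That deletion can repress its own regulators, including TEC1 and MGA1, so the filter could remove our best candidates. Smoothness itself may change little.

We will sequence two cis3Δ isolates alongside the existing strains, confirming that they are smooth and largely retain FLO11 expression. Using dosage-corrected log2 fold changes against the parent, we will set aside only genes that fall similarly in every smooth strain, including the quietest. Regulators repressed in the disome and flo11Δ but not cis3Δ will remain eligible, ranked by strength of repression.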